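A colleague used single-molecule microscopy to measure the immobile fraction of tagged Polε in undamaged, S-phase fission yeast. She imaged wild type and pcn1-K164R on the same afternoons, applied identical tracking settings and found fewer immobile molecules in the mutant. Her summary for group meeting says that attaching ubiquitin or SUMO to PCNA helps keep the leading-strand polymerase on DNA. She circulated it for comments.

The imaging may be sound, but it supports only the statement that K164R lowers Polε binding and is probably a partly defective allele. Replacing the lysine changes the clamp as well as blocking its modification. Removing Rad18 or Pli1, the ubiquitin and SUMO ligases, leaves bound Polε apparently intact. Likewise, rad18Δ lacks the allele's marked bulk replication slowdown.

She should image rad18Δ, pli1Δ and rad18Δ K164R beside her original pair, at matched stages of S phase. A ubiquitylation phenotype must appear in both rad18Δ and K164R without worsening in the double mutant. Anything confined to K164R should be reported as an allele effect, although single deletions cannot exclude redundant or other modifications. Laboratories do not all agree here, which makes checking her own strains necessary.

To study ubiquitylation, she should switch to rad18Δ and track PCNA, expecting less on chromatin late in S phase. Extra S1-sensitive gaps and delayed late-replicating regions would corroborate that. Polδ imaging may show no decrease unless she adds hydroxyurea.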